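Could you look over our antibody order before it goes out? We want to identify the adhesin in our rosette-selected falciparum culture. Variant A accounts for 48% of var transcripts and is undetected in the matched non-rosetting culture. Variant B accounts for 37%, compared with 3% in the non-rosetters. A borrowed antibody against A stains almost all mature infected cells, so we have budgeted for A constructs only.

Add B to this order. A could be a passenger displayed beside the real adhesin, which would explain both its exclusivity and its staining. B's low expression in non-rosetters does not exclude it.

Make both NTS-DBLα proteins, measure their binding to uninfected erythrocytes, and compare IgG against each for rosette disruption at 0.1–100 µg/ml, with irrelevant-variant controls. Choose the variant for which surface staining, binding and disruption agree. Evidence for co-display is limited, and two-color staining can check it, but omitting B risks repeating the whole immunization.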